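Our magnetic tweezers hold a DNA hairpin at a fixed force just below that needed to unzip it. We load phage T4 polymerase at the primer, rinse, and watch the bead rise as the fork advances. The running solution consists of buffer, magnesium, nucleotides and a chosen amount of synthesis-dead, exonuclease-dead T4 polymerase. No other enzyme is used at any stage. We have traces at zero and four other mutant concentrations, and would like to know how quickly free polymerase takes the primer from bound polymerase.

Each rise of the bead is produced by a polymerase copying DNA as the hairpin opens, and it ends when that enzyme stops or is pushed off. In a short interval dt, spontaneous stopping has probability k₀·dt and displacement has probability k_ex·c·dt, where c is mutant concentration. The fraction of runs surviving to time t is therefore

S(t) = exp[−(k₀ + k_ex·c)t].

At speed v, distance is vt, so lengths are exponentially distributed with mean

L = v/(k₀ + k_ex·c).

Treating k₀ as constant is unsafe when a helicase drives the fork. Dead polymerase may attach to that helicase and prolong its action, offsetting any shortening, so dead and active competitors must be compared. Here the fork is opened by the polymerase with help from the magnet, and no other enzyme was ever added. Helicase stabilization cannot occur, and the usual straight-line analysis is appropriate.

1. Convert bead height to nucleotides copied using the calibration at your working force, and find the smallest detectable run from the noise on idle tethers.
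2. Take the first continuous run from each trace, applying one pause rule throughout. Set aside backward motion, and treat runs that reach the hairpin's end as lower bounds.
3. Fit the resolved lengths to an exponential at each concentration to obtain L. Measure v from the moving portions.
4. Fit v/L = k₀ + k_ex·c, weighting points by their uncertainties. Check that the intercept agrees with the measurement made without mutant.
5. Report the slope as k_ex. With v/L in inverse seconds and c in nanomolar, its units are nM⁻¹ s⁻¹.

A positive slope can be read as displacement, because mutant arriving after spontaneous departure cannot shorten a run that is already over. A slope indistinguishable from zero sets an upper limit on displacement over the concentrations tested. Either result describes this polymerase at this force, and a complete replisome would need its own measurement.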